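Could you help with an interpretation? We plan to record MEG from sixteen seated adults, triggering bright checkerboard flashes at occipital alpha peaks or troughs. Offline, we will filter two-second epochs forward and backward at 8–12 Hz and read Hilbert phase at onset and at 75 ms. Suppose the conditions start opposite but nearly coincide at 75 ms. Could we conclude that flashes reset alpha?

Consider which samples contribute to that second reading. Your filter draws on both sides of each moment, and a large response follows this one closely. Any such estimate can credit a later event to an earlier time, and an event shared by two conditions makes them look alike.

Here the visual response falls within the roughly 200 ms that the filter sees ahead, so you could report a reset that never occurred. In auditory EEG, conditions opposite at onset can appear only 40° apart at 60 ms while a causal estimate gives about 170°, probably through this backward leakage. For visual MEG, it is a suspicion to test.

Convergence alone would establish neither resetting nor failed targeting, however good the onset phases. Re-estimate with the endpoint-corrected Hilbert transform, using raw windows ending at 75 ms and a causal band of 0.75 to 1.25 times each person's alpha frequency. That estimate lags, so preserved separation won't disprove resetting. Also collect random-phase flashes, add their average response to triggered trials with the flash withheld, and run both analyses. If the zero-phase estimates converge there too, your pattern needs no reset.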